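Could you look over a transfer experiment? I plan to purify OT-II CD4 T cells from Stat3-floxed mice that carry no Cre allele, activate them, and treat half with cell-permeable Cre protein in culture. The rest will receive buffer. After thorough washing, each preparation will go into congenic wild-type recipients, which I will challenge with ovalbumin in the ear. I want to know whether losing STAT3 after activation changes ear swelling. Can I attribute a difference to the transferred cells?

Yes, you can. Attribution becomes difficult when deletion after activation is achieved with the OX40-Cre knock-in. That driver recombines a Rosa26 reporter in healthy epidermis and hair follicles, so an intact mutant may lose its floxed gene in keratinocytes as well as T cells. Such a study calls for measuring deletion in sorted populations and, if keratinocytes are affected, trying marrow chimeras.

Your donors carry no Cre allele, and the enzyme meets only purified T cells in a dish. The recipients have neither Cre nor a floxed gene, so their epidermis keeps Stat3.

Use the usual transfer controls. Confirm deletion in an aliquot of treated cells, and allow time for existing STAT3 protein to decline. Include Cre-treated OT-II cells without the floxed allele to account for effects of the protein treatment. Transfer equal numbers of viable cells, measure ears blind to group, and count donor cells in the ear and its draining node using the congenic marker.

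Go ahead with the transfer as designed, without sorting keratinocytes or making chimeras.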